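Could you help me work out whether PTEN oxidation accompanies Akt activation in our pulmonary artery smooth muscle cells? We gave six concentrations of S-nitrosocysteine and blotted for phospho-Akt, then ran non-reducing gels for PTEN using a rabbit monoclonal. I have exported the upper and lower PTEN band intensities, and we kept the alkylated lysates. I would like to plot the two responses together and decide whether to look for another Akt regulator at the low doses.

Build the PTEN axis from loss of the reduced band, normalized to total protein. S-nitrosocysteine can oxidize PTEN into a form that a monoclonal recognizes poorly. That protein drops out of both parts of oxidized/(oxidized + reduced), so Akt could appear to respond before PTEN does, sending you after another regulator unnecessarily.

1. Clear the excess alkylator from your SDS lysates, including the untreated one, and divide each into three tubes.
2. Add vehicle to one, 20 mM ascorbate to another and 20 mM DTT to the last. Keep them dark at 25°C for 30 minutes. Check the ascorbate on a known S-nitrosothiol in parallel.
3. Stop the reactions with non-reducing sample buffer containing 100 mM maleimide. Load matched aliquots on one gel, stain for total protein and probe for PTEN.
4. Divide each reduced band by its lane's stain, never by summed PTEN. Call the vehicle result R and the DTT result T.
5. Calculate 100 × (1 − R_dose/R_untreated), and plot phospho-Akt against it.
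6. Check that T is level across concentrations. A decline could reflect degradation, cell loss, irreversible oxidation or incomplete reduction. With full recovery, 100 × (1 − R/T) also estimates the reversibly oxidized percentage, including basal oxidation.
7. Compare the reductants. Rescue by DTT alone supports a disulfide, whereas rescue by ascorbate points toward an S-nitrosothiol.

If reduced PTEN falls reversibly at the doses that activate Akt, PTEN remains a candidate, although the correlation does not establish cause. If it holds steady, another regulator becomes more plausible, but this blot misses modifications that alter neither migration nor detection.

Evidence for the detection problem is limited to one antibody and cell type, so see whether your summed bands fall short of the DTT signal. Also avoid equating band loss with absolute occupancy, since it has not been calibrated that way.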